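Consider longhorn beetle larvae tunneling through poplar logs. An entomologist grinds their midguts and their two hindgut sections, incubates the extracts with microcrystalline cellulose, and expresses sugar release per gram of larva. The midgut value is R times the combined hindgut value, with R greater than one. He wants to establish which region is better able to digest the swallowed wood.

Rank the regions by assaying their contents, with the walls removed and measured separately.

Grinding merges enzymes that surround the wood with tissue enzymes that probably never touch it. Let a and b be the fractions of midgut and hindgut activity lying in the contents. If the whole hindgut has activity H, the wood encounters aRH in the midgut and bH in the hindgut. The midgut truly leads only when

R > b/a.

Because b is usually high and a can be small, even a severalfold lead may fail this test, and R alone reveals neither fraction.

To obtain them, open fresh segments, peritrophic membrane included, in cold buffer at their own pH. Flush out the fluid and particles gently, then disrupt contents and tissue apart. Assay each supernatant and a mild detergent extract of each pellet against blanks. Multiply rates by extract volume over aliquot volume, add them, and divide by larval mass. Combine the hindgut sections and compare contents within replicates.

These fractions are known for few insects, so use your own. When they match, the threshold becomes one and the original ranking holds.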